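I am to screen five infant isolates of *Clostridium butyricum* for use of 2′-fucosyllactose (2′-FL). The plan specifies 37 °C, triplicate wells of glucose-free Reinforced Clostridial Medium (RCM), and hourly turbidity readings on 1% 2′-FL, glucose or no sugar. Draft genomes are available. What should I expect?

Every well shares one background, yet my conclusion is supposed to describe the organism. An ability can show in some surroundings and stay hidden in others, and replicates will all hide it equally.

My background is RCM. For unknown reasons, *C. perfringens* can gain nothing from 2′-FL there and still consume it in yeast-Casitone medium. For my species that is only grounds for suspicion, but I could get flat comparisons and wrongly list five non-users. Good growth on glucose wouldn't protect me, since 2′-FL needs extra machinery.

So I'll run yeast-Casitone alongside for 48 hours, with its own controls, and check residual sugar by thin-layer chromatography against uninoculated medium. Sugar loss with extra growth or acid in either medium counts as use. If a negative isolate carries a GH95 fucosidase gene, I'll look for both a secretion signal and a fucosyllactose transporter, and try further media if I find either.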